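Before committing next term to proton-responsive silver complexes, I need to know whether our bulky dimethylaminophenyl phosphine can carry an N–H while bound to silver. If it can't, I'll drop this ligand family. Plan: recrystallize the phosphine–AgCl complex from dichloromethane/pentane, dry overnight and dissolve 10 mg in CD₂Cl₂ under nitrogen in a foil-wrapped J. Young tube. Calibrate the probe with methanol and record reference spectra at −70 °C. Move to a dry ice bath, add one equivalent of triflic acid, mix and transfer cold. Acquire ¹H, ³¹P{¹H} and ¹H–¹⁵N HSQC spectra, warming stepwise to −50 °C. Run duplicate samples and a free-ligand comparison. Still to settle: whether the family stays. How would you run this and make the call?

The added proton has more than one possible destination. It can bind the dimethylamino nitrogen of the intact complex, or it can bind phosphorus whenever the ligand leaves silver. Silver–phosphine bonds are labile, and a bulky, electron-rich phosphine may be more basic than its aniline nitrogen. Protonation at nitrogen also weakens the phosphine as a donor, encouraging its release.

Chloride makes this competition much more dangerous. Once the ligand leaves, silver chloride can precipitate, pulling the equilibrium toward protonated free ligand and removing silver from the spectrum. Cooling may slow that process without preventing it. A negative result could therefore condemn a usable ligand. The untested assumption is that the acid's anion makes no difference. Triflate offers silver little support, but whether a binding anion would protect the complex or break it up is not something these principles settle. Experimental evidence, so far confined to one ligand, supplies the answer: triflic acid releases AgCl even cold, while HCl preserves the Ag–P bond. The extra chloride apparently holds silver in a soluble ammonium/P–AgCl₂⁻ zwitterion.

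Use one equivalent of cold 4 M HCl in dioxane instead of triflic acid. Warm from −70 °C only as far as −50 °C, which should resolve the coupling before decomposition sets in. Keep the family if an N–H signal appears with a shifted, possibly broad ³¹P{¹H} doublet, which shows retained silver. Do not reject it on a triflic acid result.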